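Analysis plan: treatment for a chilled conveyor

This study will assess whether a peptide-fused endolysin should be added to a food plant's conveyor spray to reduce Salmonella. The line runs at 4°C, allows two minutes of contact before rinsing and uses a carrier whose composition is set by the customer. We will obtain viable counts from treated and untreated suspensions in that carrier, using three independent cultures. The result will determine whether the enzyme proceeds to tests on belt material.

**Scope.** When the aim is to discover whether a fusion can kill at all, rejection should wait for tests across buffers and pH values over 12 hours. For one fusion and one Salmonella strain, dilute Tris at pH 7.4 is known to mask activity seen in HEPES or in Tris at pH 8.0. Here, the process sets the carrier, temperature and contact time. Killing after hours at 37°C in another liquid could not reverse a failure under those requirements. We will therefore run a standard test under the conditions of use.

**Procedure.**

1. We will wash each culture, suspend it in the carrier at about a million CFU/mL and bring all materials to 4°C.

2. One portion will receive the proposed working dose. A paired portion will receive the same volume of storage buffer without enzyme, to account for losses caused by cold, carrier or handling.

3. We will sample at the start and at two minutes. Samples will go straight into a neutralizer validated to stop the enzyme without harming the cells, so that killing during plating is not counted.

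4. We will plate serial dilutions and convert colony counts to CFU/mL.

**Analysis.** The outcome for each culture will be the base-ten logarithm of the control count divided by the treated count at two minutes. We will report all three values and their mean. Where no colonies grow, the detection limit will supply a lower bound on the reduction. A run with substantial control death will be investigated and repeated. Conclusions will name the carrier, dose, temperature and exposure, and will apply to that use.

**Decision.** If the enzyme consistently reaches the reduction agreed with the customer beforehand, it will proceed to belt testing. If it falls short with valid controls, we will reject it for this spray without further buffer screening.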